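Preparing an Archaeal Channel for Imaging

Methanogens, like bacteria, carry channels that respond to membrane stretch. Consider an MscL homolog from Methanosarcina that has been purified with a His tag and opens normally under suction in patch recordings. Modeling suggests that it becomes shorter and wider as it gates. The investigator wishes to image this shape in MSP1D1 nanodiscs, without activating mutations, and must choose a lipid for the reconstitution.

The customary choice is a short lipid handled near its melting point, but bulk thickness can mispredict conformation within a scaffold. E. coli MscL remains closed in DMPC discs yet expands in longer, high-melting DSPC, possibly because underfilled discs develop tension. Begin therefore with DSPC, mixing at room temperature and removing detergent at 4 °C, far below its 55 °C transition. The effect is not established for homologs. Before imaging, compare DEER distributions from DSPC and DOPC discs, and proceed if DSPC reproducibly lies further from the closed prediction.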